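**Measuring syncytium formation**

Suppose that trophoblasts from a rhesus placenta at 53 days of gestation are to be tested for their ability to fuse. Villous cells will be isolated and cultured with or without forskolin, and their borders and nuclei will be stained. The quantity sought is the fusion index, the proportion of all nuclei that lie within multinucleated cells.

An index obtained after a brief digestion counts many unidentified cells in its denominator. In such villi, mild trypsin rounds 1–3 yield roughly 40% cytokeratin 7-positive, vimentin-negative cells after Percoll and plating. Most others express both proteins, so cytokeratin staining alone hides the mixture. Rounds 4–8 yield above 90%, and the longer digestion leaves vimentin-only stroma unchanged at around 1%. For the fusion assay, therefore, complete eight rounds, combine the last five, and confirm the culture with both markers at 24 h before adding forskolin.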